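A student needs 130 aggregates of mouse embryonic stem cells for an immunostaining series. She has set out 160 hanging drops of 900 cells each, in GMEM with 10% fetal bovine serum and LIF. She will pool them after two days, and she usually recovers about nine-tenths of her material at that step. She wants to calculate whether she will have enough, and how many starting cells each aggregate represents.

Yield equals drops × aggregates per drop × fraction recovered. The middle term needs its own measurement when these cells hang in serum-free N2B27, where each drop tends to produce several aggregates of uneven size. Her medium contains serum and LIF, so the cells settling at the bottom of a drop join into a single aggregate, and that term is one.

The ordinary calculation therefore applies: 160 × 1 × 0.9 gives about 144, which covers her 130. Each represents roughly 900 starting cells, and their sizes should be similar. She can pool as planned.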